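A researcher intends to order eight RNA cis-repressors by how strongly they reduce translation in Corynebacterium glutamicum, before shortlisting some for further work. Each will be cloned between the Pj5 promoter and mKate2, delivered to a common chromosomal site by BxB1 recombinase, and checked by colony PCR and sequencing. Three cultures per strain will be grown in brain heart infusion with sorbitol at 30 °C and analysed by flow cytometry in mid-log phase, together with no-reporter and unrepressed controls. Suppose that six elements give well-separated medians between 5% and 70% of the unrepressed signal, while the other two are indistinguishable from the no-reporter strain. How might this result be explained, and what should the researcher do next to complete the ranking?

A cis-repressor folds the transcript so that ribosomes have less access to the translation start. Flow cytometry measures the resulting mKate2 on top of cellular autofluorescence, so sufficiently low outputs all look alike.

Neighbouring sequence can affect folding, but every element shares the same promoter, reporter and locus. Compact, designed hairpins are largely governed by their own pairing, so context is unlikely to overturn such well-separated values, and it need not delay a shortlist.

The six measurable elements can be ranked directly, spanning about 30% to 95% repression. Since the constructs are sequence-verified, the other two are most simply explained as the strongest repressors, with outputs below the detection limit. They are tied for now, and their expression is not necessarily zero.

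To separate them, the researcher should use a lower-background readout, such as luciferase, keeping the leader and first mKate2 codons unchanged. Including both controls and the 5% element will link the two scales. Whichever gives less signal above background ranks first, and both can go on the shortlist meanwhile.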